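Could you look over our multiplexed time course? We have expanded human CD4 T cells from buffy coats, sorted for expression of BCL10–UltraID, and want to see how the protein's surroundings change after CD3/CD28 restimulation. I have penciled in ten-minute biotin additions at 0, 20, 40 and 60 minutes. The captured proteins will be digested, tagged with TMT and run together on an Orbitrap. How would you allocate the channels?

Widen the windows before assigning any channels. In expanded primary T cells, UltraID can require hours and roughly ten times the usual 50 µM biotin. Ten-minute samples could fill your channels with background, and TMT cannot recover labeling that never happened.

Use separate cultures for a resting 2-hour window and for 0 to 2, 2 to 4 and 4 to 6 hours after restimulation. Maintain all of them in standard biotin-containing medium. As each window opens, add aqueous biotin to 500 µM at 37°C. When it closes, wash extensively and lyse.

Give each window a bait channel, a GFP–UltraID channel and a bait channel without added biotin. Repeat the set across donors, and analyze whole lysates separately so that increased abundance isn't mistaken for recruitment.

Two hours is a provisional figure, and your bait may differ. Check it first by streptavidin blot beside a 16-hour incubation, the starting choice when timing is unimportant, and make sure survival, CD69 and cytokines hold steady. You can test shorter windows on that blot, but don't count on resolving events within the first hour.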